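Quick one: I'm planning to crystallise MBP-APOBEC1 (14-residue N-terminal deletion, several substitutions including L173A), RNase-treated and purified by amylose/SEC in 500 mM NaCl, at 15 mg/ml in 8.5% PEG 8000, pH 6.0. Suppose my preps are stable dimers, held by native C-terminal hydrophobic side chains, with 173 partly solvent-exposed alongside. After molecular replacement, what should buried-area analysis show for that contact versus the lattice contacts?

The dimer first has to survive purification. RNase and 500 mM NaCl disrupt RNA-bridged assemblies, while SEC leaves aggregates behind, but none should separate a stable hydrophobic pair. Concentration to 15 mg/ml and PEG favour association, and pH 6.0 is unlikely to reverse it.

Could L173A have created the contact? The native leucine would have to clash badly enough to prevent pairing. Here, native side chains provide the binding, and position 173 lies partly exposed alongside them, where leucine should have room. The substitution probably shifts buried area by only tens of square ångströms.

In the crystal, the partner may fall outside the asymmetric unit, so symmetry mates must be generated. Molecular replacement may leave the C-terminal region unmodelled, so it must be built before measuring. MBP packing could also inflate whole-chain totals and should be tallied separately.

The C-terminal contact should stand out as the largest and most hydrophobic APOBEC1–APOBEC1 interface, recurring for every independent copy. As rough estimates, it should bury 800–1,500 Å² per subunit, against 200–600 Å² for typical, more polar lattice contacts. An occasional MBP contact may approach it in area, but the analysis should support the same dimer seen in solution.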